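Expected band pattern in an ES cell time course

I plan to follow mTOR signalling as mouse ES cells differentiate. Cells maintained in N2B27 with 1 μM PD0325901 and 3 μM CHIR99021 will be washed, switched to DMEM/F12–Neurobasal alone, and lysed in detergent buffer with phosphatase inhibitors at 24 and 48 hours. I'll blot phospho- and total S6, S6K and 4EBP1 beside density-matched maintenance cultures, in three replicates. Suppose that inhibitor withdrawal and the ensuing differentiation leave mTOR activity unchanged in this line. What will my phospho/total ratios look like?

Phosphorylation of S6K, S6 and 4EBP1 reports mTORC1 activity, which depends on both amino acids and growth factor signalling. Flat ratios would follow from your assumption only if those inputs stayed the same across the comparison.

Here they don't. DMEM/F12–Neurobasal alone lacks the N2 and B27 supplements, so your switch removes insulin, along with transferrin, albumin and antioxidants, as well as the two inhibitors. Amino acids and glucose remain, but insulin is the main added stimulus for PI3K–Akt signalling to mTORC1 in this serum-free medium. Its removal acts within hours, well before your first sample, and the cells' own secreted factors are unlikely to replace it fully. The maintenance cultures keep their insulin, and matching density does nothing to correct that difference. By 48 hours, poor survival may affect the lysates too.

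To isolate differentiation, wash the cells into complete N2B27 without PD0325901 and CHIR99021, and feed both groups at the same interval before lysis. Under your assumption, that experiment would give roughly unchanged ratios.

With the medium as written, expect the phospho/total ratios to be lower than in maintenance cultures at both 24 and 48 hours. Phospho-S6K and phospho-S6 should fall most clearly, while 4EBP1 will probably show a smaller decrease and shift towards faster-migrating bands, all because the supplements were withdrawn.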